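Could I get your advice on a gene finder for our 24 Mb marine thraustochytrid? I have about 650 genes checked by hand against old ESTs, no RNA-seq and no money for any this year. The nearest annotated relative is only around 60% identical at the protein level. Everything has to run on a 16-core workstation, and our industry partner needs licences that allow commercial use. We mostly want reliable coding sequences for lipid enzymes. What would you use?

I'd use AUGUSTUS, trained on your 650 checked genes. That is enough for a good model, it will run comfortably on your workstation, and its Artistic Licence allows commercial use. BRAKER depends on GeneMark, whose licence terms your partner would need to clear.

- Keep complete genes, remove those over about 80% protein identity to each other, and hold out 100 for testing. Run etraining and optimize_augustus.pl, check accuracy, then retrain on the whole set.
- Soft-mask repeats, and make hints from the ESTs and from thraustochytrid proteins aligned with miniprot (MIT licence). At 60% identity, your relative is still useful for conserved enzymes.
- Predict with those hints, splitting the contigs across your cores. Expect hours rather than days.

If test accuracy is poor, check the training genes for truncated starts, which are common with ESTs, then supplement them with complete, well-supported miniprot models. The DNA flanking each training gene teaches the noncoding model, and its length matters for some gene finders, though AUGUSTUS may be less sensitive. If accuracy stays low, compare flanks of 250, 500 and 1,000 bases, scoring on genes kept apart from both training and final testing.

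Finally, search the genome directly with known desaturases, elongases, fatty acid synthase and PUFA synthase subunits, and check those loci by hand. PUFA synthase genes are very long, and subunit A has tandem acyl carrier protein repeats that can be masked, collapsed or split. Inspect the unmasked open reading frames, and confirm any doubtful model by RT-PCR and Sanger sequencing before ordering constructs.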